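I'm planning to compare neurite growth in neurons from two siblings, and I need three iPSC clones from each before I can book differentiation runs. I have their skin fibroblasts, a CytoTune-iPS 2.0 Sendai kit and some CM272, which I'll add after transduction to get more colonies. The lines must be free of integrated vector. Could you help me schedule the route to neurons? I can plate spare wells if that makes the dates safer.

Take CM272 out before you book anything. Added to human fibroblasts after Sendai transduction, it leaves no iPSC colonies, so you would have nothing to differentiate, however many spare wells you plated. The drug roughly triples colony yield with inducible lentivirus, but that vector integrates. It also helps with episomal plasmids, so if you want to keep it, switch to those and add it after transfection. Since you already own the kit, transduce both siblings' cells with Sendai alone, pick and expand the clones, and book the neuron runs once those lines are established.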